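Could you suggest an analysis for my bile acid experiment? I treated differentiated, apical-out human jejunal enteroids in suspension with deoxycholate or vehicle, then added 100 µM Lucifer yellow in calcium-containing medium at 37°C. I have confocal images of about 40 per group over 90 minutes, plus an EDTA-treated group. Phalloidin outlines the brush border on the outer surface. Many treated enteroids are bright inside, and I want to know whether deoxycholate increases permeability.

Fluorescence appears inside an enteroid when dye passes between its cells or is carried through them. The second route matters in differentiated basal-out cultures, where apical efflux, probably by BCRP, can brighten a sealed lumen. Those cultures call for preloading, measuring retention and confirming release with EDTA, although reports are mixed and each lab should check its own.

Your brush border faces outward, so the pumps return dye to the bath. Ordinary exclusion scoring is appropriate, and a bright interior indicates leakage.

1. At each time point, divide each enteroid's interior intensity by that of the adjacent bath.
2. Check that vehicle controls stay dark for 90 minutes and that the EDTA group fills.
3. Set a cutoff between those controls and apply it unchanged to the deoxycholate group.
4. Count small, round, thin-walled enteroids separately, because they may not have developed a full barrier.
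5. Compare the fraction above the cutoff between treatments, using independent cultures as replicates.

A consistently larger fraction with deoxycholate would support increased paracellular permeability.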